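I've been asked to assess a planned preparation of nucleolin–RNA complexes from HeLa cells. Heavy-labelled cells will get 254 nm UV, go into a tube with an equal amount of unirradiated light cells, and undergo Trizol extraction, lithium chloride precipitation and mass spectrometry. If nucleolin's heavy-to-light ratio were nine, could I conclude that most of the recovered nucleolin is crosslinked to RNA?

I'd be reading one component from a total, which misleads when other contributors are larger in the sample than in the blank. With interphases, that happens because crosslinked complexes increase free-protein recovery, leaving a separately extracted control too clean.

That takes two extractions, though, and here there is one. Whatever carries free heavy nucleolin along carries light nucleolin equally, so the light signal measures the background properly. Nucleolin is also an established binder, so no new binding claim is involved.

Of ten parts recovered, one would be free light protein, one free heavy protein and eight bound. I'll run it as written and, given that ratio, report about 80% of recovered nucleolin as RNA-bound.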